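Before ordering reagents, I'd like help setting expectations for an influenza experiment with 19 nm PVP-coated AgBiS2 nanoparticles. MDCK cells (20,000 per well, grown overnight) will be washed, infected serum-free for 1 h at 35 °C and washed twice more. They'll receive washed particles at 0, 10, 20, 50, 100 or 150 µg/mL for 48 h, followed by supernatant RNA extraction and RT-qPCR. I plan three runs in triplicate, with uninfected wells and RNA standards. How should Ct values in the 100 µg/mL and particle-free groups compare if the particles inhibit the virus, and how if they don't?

If the particles inhibit the virus, the 100 µg/mL wells should have a higher Ct than the particle-free wells. At near-ideal efficiency, a tenfold fall in viral RNA adds about 3.3 cycles and a hundredfold fall about 6.6. If they don't, the groups should agree within replicate scatter, roughly 0.5 to 1 cycle.

The washes remove most of the inoculum, so RNA at 48 hours mainly represents new virus, provided the medium contains the trypsin most strains need for repeated cycles. Less production means less template and a later signal. Real inhibition should also give a rising Ct across the doses, reproduced in all three runs, with uninfected wells staying negative.

Silver might suggest that the cells could be poisoned, which would also raise Ct. However, it is held here in a very poorly soluble sulfide, and washing removes soluble synthesis residues, so major toxicity is not my expectation. Healthy uninfected monolayers at the same dose would back that up. Use your standards to convert each shift into a fold reduction.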